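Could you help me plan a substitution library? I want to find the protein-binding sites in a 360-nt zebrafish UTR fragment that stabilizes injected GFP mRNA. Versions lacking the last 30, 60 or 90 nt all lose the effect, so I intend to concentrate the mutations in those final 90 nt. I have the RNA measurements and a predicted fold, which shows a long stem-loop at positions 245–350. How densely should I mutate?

A library ordered now could target sequence that the element does not need. All three deletions leave part of that stem-loop behind, and the leftover strand might disrupt a core farther upstream. Their agreement could reflect one shared defect, so settle the boundary first.

Make versions ending at 244, 237, 230 and 223, which remove the stem-loop entirely, and others that remove the next domain too. Inject them alongside the intact fragment and GFP without an insert. Score each as (version − no insert)/(intact − no insert), using control variability to decide what passes.

Keep the shortest version that passes repeatedly, ideally with passing neighbors, regardless of the three longer failures. Continue inward until further cuts, including loss of another whole domain, stay negative. Evidence for such recovery is limited, and if you see none, your original boundary holds.

Next, map the 5′ side, combine both trims, and confirm that the fragment protects through the same pathway. Only then choose a mutation density and tile the library across that core.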